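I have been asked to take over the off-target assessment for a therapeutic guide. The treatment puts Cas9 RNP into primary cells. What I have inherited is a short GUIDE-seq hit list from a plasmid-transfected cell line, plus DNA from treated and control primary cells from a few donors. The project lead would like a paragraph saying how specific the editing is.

My instinct is to check just those hits, since plasmid exposure is harsher. But more cutting overall doesn't guarantee the same sites, and tags miss occasional breaks. I could get all negatives and overlook real editing. So I'll also predict sites computationally (up to three mismatches, 19 PAM-proximal bases), pool both lists, and deep-sequence everything in the treated primary cells against their controls. Faint positives must repeat in another donor. There is little evidence on how common these misses are, so my paragraph waits for those reads and will give the detection limit.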